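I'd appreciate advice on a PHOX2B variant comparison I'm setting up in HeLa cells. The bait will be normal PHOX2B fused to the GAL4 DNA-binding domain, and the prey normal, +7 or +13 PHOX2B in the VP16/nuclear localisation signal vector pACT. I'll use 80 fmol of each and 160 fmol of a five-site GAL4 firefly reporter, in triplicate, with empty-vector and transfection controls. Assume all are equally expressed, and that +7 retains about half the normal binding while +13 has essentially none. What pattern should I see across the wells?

Firefly output reflects any activation domain brought to the GAL4 sites, so I first ask what would glow without an interaction. PHOX2B is itself a transcriptional activator, and the bait may raise the signal on its own. That would hide the comparison only if it nearly saturated the reporter. Recruited VP16 is usually much stronger, so I expect some background with room above it, and bait plus empty pACT will measure that background.

I also wonder whether the alanine expansions could keep prey in the cytoplasm or trap bait in aggregates, especially with +13. The added nuclear localisation signal should reduce mislocalisation, although it cannot prevent aggregation. Substantial bait trapping would need an association that +13 is assumed to lack, and reduced prey availability would mostly reinforce the expected order.

After normalising to the transfection control, I would expect normal bait with normal prey to be highest, +7 to be intermediate, and +13 to sit at about the level of bait plus empty pACT. Wells with both empty vectors, or with prey and GAL4 alone, should be low, while the bait-only baseline may be somewhat higher. If the response is roughly linear, subtracting that baseline should give about 100%, 50% and near zero for normal, +7 and +13. I would trust the order more than the exact halfway value, and would not read a bait-only level of signal in the +13 wells as residual binding.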